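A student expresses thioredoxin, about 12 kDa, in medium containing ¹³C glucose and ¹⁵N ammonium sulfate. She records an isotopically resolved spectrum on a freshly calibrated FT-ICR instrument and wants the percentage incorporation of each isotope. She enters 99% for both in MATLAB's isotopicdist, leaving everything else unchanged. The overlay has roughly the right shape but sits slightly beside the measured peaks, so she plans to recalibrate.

**What should she suspect first?**

She should suspect the calculation. Used this way, isotopicdist can be off by over 15 ppm for proteins and 5 ppm for peptides, however fine its grid. Those sizes are not firmly established, so she should test it at 100% labeling. The correct mass is the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

**Why not simply accept more distant matches?**

Different enrichment pairs produce almost identical envelopes, distinguished mainly by the 6.3 mDa difference between the isotope shifts. Even a 2–5 ppm tolerance admits wrong pairs. She needs a direct centroid calculator, such as emass, that passes the same test well within 1 ppm.

**How does she then obtain both percentages?**

She scans both abundances down to 0.1 percentage point steps, scaling each pattern's maximum to 100. She pairs peaks within 1 ppm, counts missing observed peaks as zero, and minimizes the root mean square intensity difference. A credible answer lies in a compact interior minimum below about 10.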